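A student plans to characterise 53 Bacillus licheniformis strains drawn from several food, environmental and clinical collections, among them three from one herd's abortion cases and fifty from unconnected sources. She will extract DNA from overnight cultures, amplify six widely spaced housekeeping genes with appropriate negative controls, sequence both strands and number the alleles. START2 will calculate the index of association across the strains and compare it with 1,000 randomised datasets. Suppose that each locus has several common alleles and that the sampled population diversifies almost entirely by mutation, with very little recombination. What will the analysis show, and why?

The index of association is based on the number of loci at which each pair of strains differs. It compares the observed variance of that number with the variance expected if alleles assort independently: IA = VO/VE − 1. Frequent recombination shuffles alleles and brings the index towards zero. Under mutation alone, even distant loci are inherited together, so relatives match at most loci while other pairs differ at most, inflating the variance.

The three isolates from one herd might be a single clone, and repeated sampling of a clone can itself create apparent linkage. However, they make up only three of the 1,378 pairs, and counting them once would leave 51 strains carrying the same inherited associations.

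The analysis will therefore show an index clearly above zero, with the observed variance probably exceeding that of all 1,000 randomised datasets (P of about 0.001 or less). Several common alleles per locus give the test good power. This significant linkage disequilibrium correctly reflects a clonal population in which recombination is too rare to break up allele combinations.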